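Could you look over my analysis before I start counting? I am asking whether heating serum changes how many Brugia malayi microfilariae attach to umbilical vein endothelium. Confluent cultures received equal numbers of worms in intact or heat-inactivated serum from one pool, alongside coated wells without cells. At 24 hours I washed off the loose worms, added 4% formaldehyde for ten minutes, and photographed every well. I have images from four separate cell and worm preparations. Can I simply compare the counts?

Yes, the ordinary comparison is right. Formaldehyde causes trouble when endothelium is fixed before it meets the worms, because the altered surface can bind ten or more times as many. You added it after the loose worms were gone. All attachment took place on living cells, and the fixative merely preserved the outcome.

1. Code the images so that you cannot tell which serum each well received.

2. Check that the monolayers are confluent, applying the same exclusion rule to both groups. Bare patches change the surface available to the worms.

3. Count attached worms over the same area in every well, with a consistent rule for those crossing the edge.

4. Inspect the wells without cells. Their counts should be low. High counts may mean that damaged worms were sticking to plastic.

5. Average the replicate wells for each serum within each preparation. Your sample size is four, however many wells you photographed.

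6. For each preparation, calculate d = ln(heated-serum count/intact-serum count). Exponentiate mean(d) to estimate the ratio.

7. Obtain its 95% confidence interval by exponentiating mean(d) ± 3.182 × SD(d)/√4. The multiplier is the t value for three degrees of freedom.

An interval wholly below one means that heating the serum reduced attachment. That is the expected direction, since complement C3 promotes binding, although heating alone cannot identify the protein responsible. An interval spanning one leaves the question open.

Reports on fixation and adherence are mixed, and handling differs between laboratories, so on your next run you can check your own procedure by photographing a few washed wells before and after fixing. Your present question needs no additional inactivated cells. Go ahead and count the images you have.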